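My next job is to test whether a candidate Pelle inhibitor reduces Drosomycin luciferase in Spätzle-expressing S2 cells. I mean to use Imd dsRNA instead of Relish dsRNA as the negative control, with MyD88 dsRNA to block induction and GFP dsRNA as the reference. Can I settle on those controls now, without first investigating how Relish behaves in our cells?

Yes, that is the right default. Imd knockdown spares this response and MyD88 knockdown blocks it, even in the S2 stock where Relish knockdown is known to lower it. I need only the ordinary confirmation that my reagents work: that pattern against GFP, plus suppression by Imd dsRNA of an Attacin A reporter induced with heat-killed E. coli. Relish behaves differently in different labs, so before ever using it as a negative control I would check that a working knockdown spares our Spätzle response. For this inhibitor, I am going with Imd and MyD88.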